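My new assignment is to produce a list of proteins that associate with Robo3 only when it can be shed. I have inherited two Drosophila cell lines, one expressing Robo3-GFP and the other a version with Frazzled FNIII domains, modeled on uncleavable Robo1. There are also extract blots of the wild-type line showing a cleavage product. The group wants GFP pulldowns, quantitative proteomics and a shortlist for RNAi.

My shortlist will only mean something if the two baits differ in shedding. These probably do not, because the Frazzled replacement fails to protect Robo3 in cultured cells. It also removes detectable binding of RPTP69d, which increases surface Robo3. I could end up calling RPTP69d, and proteins that meet Robo3 at the surface, shedding-dependent partners. The evidence is limited to one swap design, so I will blot and co-immunoprecipitate ours.

Finding a better bait comes before the screen. I need to express Robo3 with a different tag on each end, deglycosylate the fragments from cells and medium, and place the cut against truncation standards. Then I can try short, length-preserving substitutions there.

With expression matched, I will calculate fragment / (fragment + full-length) from the GFP blot. I want that clearly reduced, with less ectodomain released. The bait must also keep Slit and RPTP69d binding, and its biotinylated-to-input ratio must rise normally when I add RPTP69d. If nothing meets all those conditions, I cannot label any hit as dependent on shedding alone.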